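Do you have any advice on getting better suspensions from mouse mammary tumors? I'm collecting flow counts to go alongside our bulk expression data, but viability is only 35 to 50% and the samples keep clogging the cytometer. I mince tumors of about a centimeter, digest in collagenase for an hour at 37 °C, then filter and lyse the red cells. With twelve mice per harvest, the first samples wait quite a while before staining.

My best bet is that the waiting and a fairly harsh digest are killing cells, and their released DNA is causing the clogs. Add DNase I, shorten the digestion, and harvest in batches of three or four mice, with experimental groups mixed across batches. Hold tumors intact in cold medium on ice until you can process them.

Necrosis is the next suspect at a centimeter. Trim away obviously dead tissue, exclude the mammary lymph node, and sample comparably for RNA. Weigh about 200 to 300 mg, mince to 1 to 2 mm with sharp blades, and digest in 5 mL RPMI with 1 mg/mL collagenase IV or D and 0.1 mg/mL DNase I. Start with 30 minutes at 37 °C with gentle agitation. Keep EDTA out of the digest because both enzymes need divalent cations.

Stop with cold PBS containing 2% serum and 2 mM EDTA, pass through a 70 µm strainer, and spin at 300 to 400 g for five minutes. Lyse only visibly red pellets, for one or two minutes, then dilute promptly. Stain each batch straight away with a fixable viability dye, Fc block and antibodies. If acquisition must wait, fix afterward, provided your fluorophores tolerate it. Filter again through 35 to 40 µm mesh just before running, at roughly five million cells per mL or less.

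To find the main cause, divide one tumor between immediate processing and your usual wait, digesting each portion for 30 or 60 minutes. Poor viability in all four points toward necrosis or rough handling. Check viability within CD45-positive cells too, since tumor cells often die while leukocytes remain usable.

If debris persists, try CD45 bead enrichment or a 40/80% Percoll gradient, though both can skew recovery. Add counting beads to an aliquot taken before enrichment and report cells per milligram, which will complement your bulk data better than percentages alone.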